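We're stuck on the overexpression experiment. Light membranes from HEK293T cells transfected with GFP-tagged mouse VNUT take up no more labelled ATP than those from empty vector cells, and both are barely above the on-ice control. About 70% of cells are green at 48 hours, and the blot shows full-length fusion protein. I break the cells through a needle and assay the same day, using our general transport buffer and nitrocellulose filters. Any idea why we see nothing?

I'd suspect the general transport buffer first. VNUT needs an inside-positive potential and is stimulated by a few millimolar chloride. In chromaffin vesicles, high chloride shuts uptake down even though most of the potential remains, and sulfate, phosphate and phosphoenolpyruvate also inhibit. Try 0.3 M sucrose, 20 mM MOPS-Tris at pH 7.0, 5 mM KCl, 5 mM magnesium acetate and 1 mM neutralised ATP. Use 50 to 100 µg protein for 2, 5 and 10 minutes at 30 °C, with and without 100 nM bafilomycin. HEK membranes may differ, so titrate chloride from 2 to 30 mM, and repeat if you change ATP, as the optimum is likely to rise with it.

If that doesn't help, check these in order:

- The vesicles may be leaky or poorly energised. Look for an ATP-dependent oxonol V response that a protonophore reverses. If there is none, use fewer needle passes in isotonic sucrose. If it fades quickly, ATPases are probably consuming your substrate, so shorten the incubation or add creatine phosphate and creatine kinase.
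- The fusion may be in the wrong membranes. A reticular GFP pattern suggests ER retention, away from the V-ATPase. Use less DNA, harvest at 24 hours or move the tag, and blot the actual fraction you assay.
- The filters may be losing vesicles. Use 0.22 µm, wash quickly with cold isotonic buffer and check the filtrate for GFP.

Run chromaffin ghosts alongside if you can, to validate the assay. If they work and the HEK membranes still don't, fall back on purified VNUT in liposomes, driven by valinomycin and high external potassium.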